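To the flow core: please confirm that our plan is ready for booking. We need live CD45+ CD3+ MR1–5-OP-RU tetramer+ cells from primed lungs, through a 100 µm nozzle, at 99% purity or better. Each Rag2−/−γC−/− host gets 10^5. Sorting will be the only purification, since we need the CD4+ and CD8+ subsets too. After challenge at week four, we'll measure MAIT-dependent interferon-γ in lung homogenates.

Thanks for the details. You seem to be forgoing further purification because it would target cells you need. Yet when a graft goes on to expand, a short antibody treatment may do far less permanent harm than its surface markers imply.

Meanwhile, the few conventional T cells that pass our sorter can reach 8–10% in a fortnight, and their interferon-γ would inflate your MAIT estimate.

You can remove them and keep your subsets. Early anti-CD4 plus anti-CD8 leaves eventual MAIT frequency and composition largely intact, although the reason is unknown. Inject 0.1 mg of each intraperitoneally on day 2 and on day 5 or 6 only, including some hosts without cells. We'll record the subset split at sorting. Send us treated and untreated pilot lungs after two weeks, and we'll count each subset and check that tetramer-negative T cells have gone.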